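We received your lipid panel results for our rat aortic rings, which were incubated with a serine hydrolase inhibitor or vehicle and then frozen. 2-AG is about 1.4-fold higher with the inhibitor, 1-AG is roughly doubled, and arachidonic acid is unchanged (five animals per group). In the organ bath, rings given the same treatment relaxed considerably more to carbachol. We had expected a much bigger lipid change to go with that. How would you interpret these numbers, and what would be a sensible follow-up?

These numbers are compatible with your relaxation result. 2-AG readily isomerizes to 1-AG during incubation and extraction, so the 2-AG figure probably understates the change. Whole rings also dilute any endothelial signal, and arachidonic acid has other sources. They don't yet show that 2-AG causes the extra relaxation.

1. Sum both isomers for each animal and compare treatments as paired log ratios.
2. Repeat with and without carbachol, snap-freezing at peak relaxation, since 2-AG is made on demand. Include denuded rings if tissue allows.
3. Confirm the bath effect at matched precontraction with an unrelated inhibitor, such as JZL184 (300 nM for 40 minutes) if monoacylglycerol lipase is your target. Higher concentrations may themselves relax rat mesenteric arteries, mimicking enhancement. Aorta may differ, so check each inhibitor alone against vehicle in contracted rings.
4. Block 2-AG synthesis with DO34 (about 1 µM). If the enhancement survives, suspect another substrate or target, including cholinesterase-independent effects on smooth muscle, which a nitroprusside curve would help reveal.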